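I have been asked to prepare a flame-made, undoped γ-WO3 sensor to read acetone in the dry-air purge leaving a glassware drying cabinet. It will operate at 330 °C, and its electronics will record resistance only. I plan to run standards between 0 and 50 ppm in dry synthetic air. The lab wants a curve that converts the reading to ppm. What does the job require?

This material rings a bell, because its resistance and work function are non-monotonically related in a dry 0–20 vol% oxygen series. That spoils things when someone wants an oxygen line for extracting band bending. My job, though, is to convert resistance to concentration in air. No work function or barrier height enters the calculation, so whatever causes that oxygen behavior, an ordinary concentration calibration is right.

1. I'll bring the sensor to 330 °C in dry synthetic air, at the flow it will see in service, and record R_air once the baseline is steady.

2. I'll supply 1, 2, 5, 10, 20, 35 and 50 ppm acetone, diluting an air-balanced standard with the same air so that oxygen stays constant.

3. At each level I'll wait for a plateau, record R, and purge back to baseline. Repeating the levels in a different order will show me the scatter and any carryover.

4. Acetone lowers this oxide's resistance, so I'll define the response as S = R_air/R − 1 and plot it against concentration c.

5. I'll fit an empirical curve, starting with S = a × c^b. Regressing ln S on ln c for the nonzero standards gives b as the slope and ln a as the intercept. If the residuals curve, I'll interpolate between standards instead.

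6. For the power law, unknowns follow from c = (S/a)^(1/b). I'll verify the conversion with a separately prepared 15 ppm mixture and use repeated blanks to judge the smallest detectable response.

7. I'll write the temperature, flow, dry-air background and calibrated range on the record, and schedule routine baseline and span checks.

An oxygen sweep under a Kelvin probe would contribute nothing to this conversion. I'll book the gas mixer and calibrate directly against the acetone standards.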